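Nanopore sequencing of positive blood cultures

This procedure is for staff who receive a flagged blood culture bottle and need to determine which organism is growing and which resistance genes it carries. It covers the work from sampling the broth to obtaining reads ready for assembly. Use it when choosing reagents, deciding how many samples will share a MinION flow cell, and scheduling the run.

1. Confirm that the bottle qualifies. The procedure is established for BACT/ALERT bottles extracted within 28 hours of flagging. Other bottle systems need a local check, and unflagged bottles and uncultured blood are excluded.

2. Extract 1–1.5 mL of untreated broth with the QIAamp BiOstic Bacteremia kit, allowing 1.5 hours. Do not deplete human DNA first. It typically makes up only about a third of the bases, so eliminating it adds no more than about 60% to the microbial data. A bad extract, by contrast, costs the run. In one or more laboratories, the depleting MolYsis and QIAamp DNA Microbiome kits yield dilute, impure DNA and no usable sequence.

3. Read the absorbance ratios. When A260/230 falls below 2.2 or A260/280 below 1.8, use a 1.8× AMPure XP cleanup, which reportedly improves BiOstic extracts with low A260/230. It will not save material from those depleting kits.

4. Load about twelve rapid libraries on an R10.4.1 flow cell. Keep adaptive sampling off, because rejecting human DNA makes assemblies slightly more complete at one hour but less complete by eight.

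5. Set the duration by the question. Five hours recovers about 80% of bacterial resistance genes. Dependable detection takes about 25-fold coverage, or 15–20 hours for E. coli and Klebsiella pneumoniae. Fungi, Streptococcus pneumoniae and Flongle runs usually miss that depth even at 20 hours, and nobody has shown that depletion fixes this.

6. Filter the reads, since the human share is still present. NoHuman with default settings is suitable.

7. Review several bottles at your normal pool size. Only a human majority combined with inadequate coverage justifies trying depletion, for which some laboratories report success with saponin. Run equal amounts of pure, barcoded depleted and direct extracts from the same bottles on one spare flow cell, and require both surviving pores and more microbial bases before switching.

8. Otherwise, keep extracting directly, and meet shortfalls with longer runs or fewer samples.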